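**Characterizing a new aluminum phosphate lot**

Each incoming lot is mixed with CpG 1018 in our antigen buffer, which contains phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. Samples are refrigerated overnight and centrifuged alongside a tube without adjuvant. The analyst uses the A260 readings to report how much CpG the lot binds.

1. Process an additional reference lacking both aluminum and LDAO. This detergent level can apparently precipitate CpG even in clear, neutral saline, compromising our usual control.
2. Divide the usual control's blank-corrected supernatant A260 by the reference's. Verify this recovery yourself, because outside evidence is slight and inconsistent.
3. If recovery is incomplete, reduce LDAO and repeat. Negatively charged adjuvant should bind little, so suspect detergent first when CpG disappears.
4. Report bound fraction as 1 − (sample A260/control A260) only when recovery is complete within error, since other losses distort it.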